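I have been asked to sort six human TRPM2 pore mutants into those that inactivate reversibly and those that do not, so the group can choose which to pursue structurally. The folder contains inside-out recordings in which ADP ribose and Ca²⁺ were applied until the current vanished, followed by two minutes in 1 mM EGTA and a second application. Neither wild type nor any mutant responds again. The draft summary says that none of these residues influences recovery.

I cannot classify anything from these traces, because the wash may be holding every construct down. Recovery rate is roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. Human TRPM2 appears to bind Ca²⁺ so tightly in that state that EGTA's residual 1 nM blocks recovery. Mutants with quite different k₀ values could therefore all score zero.

I will request new recordings with a wash of 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, pH 7.1, which should chelate Ca²⁺ to low picomolar levels. It must lack Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the trapped state. All bath solutions get 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

Each patch will receive equal EGTA and CDTA washes, probed with a few 1–2 s pulses. I will compare time constants and plateaus, expecting only partial recovery in wild type. Since the human evidence is qualitative, wild type must recover in our hands before I interpret any mutant.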